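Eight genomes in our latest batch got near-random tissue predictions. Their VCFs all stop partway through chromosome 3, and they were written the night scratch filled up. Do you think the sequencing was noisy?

No, those VCFs were almost certainly cut short when scratch filled up. Noisy sequencing would affect calls across the genome and wouldn't make eight files stop in chromosome 3. If they're in the usual numerical order, the model saw only about a fifth of each genome and read the rest as having no mutations, which would wreck any features based on regional mutation density or burden. You shouldn't need to resequence.

To confirm, search that night's job logs for "No space left on device" or quota errors, and look at the end of each file. A half-written last line or, for bgzipped files, a missing end-of-file marker settles it. A tidy ending doesn't clear them, though, because a later step can turn truncated input into a perfectly valid file.

Free up space, then work back to the last intact step. Run samtools quickcheck on the tumour and normal BAMs, and use samtools idxstats to check for reads on every chromosome. If the BAMs are fine and complete raw calls or per-interval shards survive, you only need to repeat the merging and filtering. Otherwise rerun the caller, or realign from FASTQ if the BAMs are damaged too. Use a fresh output directory so the workflow can't reuse partial files, and regenerate the indexes and cached features before predicting again.

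Withdraw the eight predictions in the meantime, and check everything else written that night, including any copy number and structural variant output. A file that stopped at chromosome 15 could give a plausible but wrong answer that nobody has noticed. Counting calls per chromosome across the batch will reveal those quickly. Only if a complete rerun still predicts poorly would I look at purity, coverage and contamination.

To prevent a repeat, have the pipeline stop on any failed command (set -euo pipefail in bash), give outputs their final names only after success, and require calls on every autosome before the classifier runs.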